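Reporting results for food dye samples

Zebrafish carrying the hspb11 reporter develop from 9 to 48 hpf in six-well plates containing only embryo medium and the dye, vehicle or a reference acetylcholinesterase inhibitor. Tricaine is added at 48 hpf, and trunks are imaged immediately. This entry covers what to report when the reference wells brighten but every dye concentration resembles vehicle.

Anesthesia can conceal induction when it silences muscle during exposure. Here it begins at imaging, so the ordinary reading stands.

1. Divide each treatment's mean fluorescence by the vehicle mean to put all wells on one scale.
2. Accept the run if the reference clears your threshold, such as 1.5-fold, because this shows that the embryos could respond.
3. Report no induction by the dye at the tested concentrations. Do not claim an absence of motor toxicity, since compounds can impair movement without overexciting muscle.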